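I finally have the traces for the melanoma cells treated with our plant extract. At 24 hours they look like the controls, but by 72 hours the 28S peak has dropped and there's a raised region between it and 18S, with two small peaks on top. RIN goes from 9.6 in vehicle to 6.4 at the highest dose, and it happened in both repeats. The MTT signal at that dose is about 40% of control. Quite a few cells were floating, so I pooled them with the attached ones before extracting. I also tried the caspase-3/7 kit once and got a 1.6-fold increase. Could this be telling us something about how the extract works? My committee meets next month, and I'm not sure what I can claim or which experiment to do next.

Possibly. The raised region fits 28S breakdown in dying cells, but many stresses cause that, so it doesn't identify a target or pathway. Pooling the floaters was right, though they may contribute most of the damaged RNA.

You can claim reduced MTT signal and late rRNA fragmentation in two experiments, consistent with cell death. The single caspase result is preliminary, and may be an underestimate if uncorrected for cell number.

The two small peaks could reflect apoptosis, but mycoplasma may also produce discrete fragments in treated cells, even with intact controls. PCR test these cultures before interpreting the peaks, and repeat with clean cells if positive.

Next, I'd test the extract with and without 20 µM Q-VD-OPh, a caspase inhibitor, added an hour beforehand. Collect RNA and annexin V/PI data at 24, 48 and 72 hours in three repeats, with vehicle and staurosporine controls. Protected 28S would show caspase dependence, while persistent cleavage despite confirmed inhibition would suggest another route. Also run cell-free MTT wells, because plant compounds can reduce MTT directly.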